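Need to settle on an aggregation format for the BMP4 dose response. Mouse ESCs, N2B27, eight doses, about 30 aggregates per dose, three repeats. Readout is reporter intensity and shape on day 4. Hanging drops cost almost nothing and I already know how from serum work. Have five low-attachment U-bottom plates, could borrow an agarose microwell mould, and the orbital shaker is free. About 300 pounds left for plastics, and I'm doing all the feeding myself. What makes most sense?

Use the U-bottom plates and buy more. One aggregate per well gives you a consistent starting size, no fusion and imaging in place, all of which matter when shape is a readout. Feeding takes only a few minutes per plate with a multichannel.

You need 240 aggregates per repeat. Using the inner 60 wells, with PBS around the edge, that's four plates per repeat and twelve overall. Buying ten more leaves three spare and should fit within £300, though check pack sizes. If the quote is too high, sterile untreated U-bottom suspension plates are much cheaper and work for many mouse lines. Test one for sticking first, and use the same type for all three repeats.

Wash the cells twice, seed about 300 in 40 µl of N2B27 per well and leave them for 48 hours. Unless your question needs earlier exposure, then add 150 µl containing BMP4 at 1.27 times the final concentration, to allow for the medium already there. Replace 150 µl on day 3 with medium at the final concentration. Without previous data, I'd try 0, 0.3, 1, 3, 10, 20, 50 and 100 ng/ml, using single-use aliquots of one lot stored with carrier BSA. Put every dose on every plate so that plate differences can't masquerade as a response. Laying the doses out in a deep-well block makes this quick.

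On day 4, image with fixed settings that don't saturate your brightest condition. Record area, aspect ratio and background-subtracted mean intensity, because total fluorescence partly just reflects size. For statistics, your n is the three repeats.

Hanging drops give one aggregate each in serum, but in N2B27 they tend to give several of unequal size, which would blur both readouts. You'd also have 720 drops to dose or transfer by hand. The shaker allows fusion and alters shape, so it's better for bulk material. Agarose microwells are the best fallback if money runs out, with a separate well for each dose, although neighbours share secreted signals and can be dislodged during feeding. You already have enough plates to start the first repeat.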